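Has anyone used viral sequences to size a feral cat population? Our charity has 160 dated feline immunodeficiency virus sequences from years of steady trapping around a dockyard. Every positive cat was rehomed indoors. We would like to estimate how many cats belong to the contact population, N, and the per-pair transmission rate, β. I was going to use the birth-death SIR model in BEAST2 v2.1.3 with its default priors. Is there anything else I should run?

Add approximate Bayesian computation with a tree-shape kernel. Your planned run could suggest roughly five times too many cats and a tenth of the true β while converging perfectly. The kernel approach usually does better on those two, although BEAST2 wins for removal and sampling rates.

Make a rooted, bifurcating, time-scaled maximum-likelihood tree. For every proposal, simulate ten trees and randomly trim them to 160 tips. Ladderize all trees and divide each one's branch lengths by their mean.

Get K by adding Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright) over all cross-tree internal node pairs, where d² totals squared differences in corresponding child branch lengths. Use zero for tips or mismatched child configurations. Average K(A,B)/√[K(A,A)K(B,B)] to get k.

With flat priors and symmetric moves, accept with probability min(1, exp[2(k_new − k_old)/τ]), using τ = 0.01 + 0.01·exp(−0.0025t) at step t for about 10,000 steps.

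Other labs have had mixed outcomes, so try both pipelines on simulated data like yours. Both assume even mixing, which territorial cats may violate.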